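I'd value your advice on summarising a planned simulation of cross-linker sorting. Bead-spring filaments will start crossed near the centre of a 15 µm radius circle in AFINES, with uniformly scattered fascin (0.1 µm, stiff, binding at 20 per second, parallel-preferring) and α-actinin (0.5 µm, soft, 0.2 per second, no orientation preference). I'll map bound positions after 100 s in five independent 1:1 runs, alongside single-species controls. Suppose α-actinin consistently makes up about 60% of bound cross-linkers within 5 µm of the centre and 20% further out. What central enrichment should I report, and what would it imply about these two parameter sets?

Let's start with what we are dividing. Among bound cross-linkers, α-actinin's share is 60% inside and 20% outside, a ratio of three. The inner disc covers only a ninth of the area and is rich in filaments, but using shares removes the effect of simply having more binding of both species there.

Next we can ask what the starting arrangement does besides supplying filaments. It concentrates wide-angle crossings at the centre. A long, soft linker with no orientation preference can bridge those, whereas a short, stiff, parallel-preferring one favours closely aligned stretches. That is a sensible route to this pattern, although it ties the result to this geometry. The single-species runs will show whether each linker has that preference alone or whether mixing sharpens it.

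Could the stopping time shortchange the slower species? At 0.2 per second, its nominal binding time is 5 s, so we allow about twenty of those. Diffusion and filament rearrangement may take longer, so we should describe the pattern at 100 s without claiming equilibrium.

We might also suspect the software itself. However, both species share the same filaments, boundary and integrator, and both start uniformly scattered. To produce a consistent 40-point difference, the program would have to distinguish them through something other than their assigned properties, and nothing here suggests that. Its treatment of those properties is part of the model we are describing.

So we report a threefold central enrichment in α-actinin's share of bound cross-linkers, 60% against 20%, with the spread across the five runs. If we also quote the α-actinin-to-fascin ratio, it changes sixfold, from 0.25 to 1.5. These two parameter sets are sufficient to give spatial sorting in this geometry, with α-actinin favoured centrally and fascin peripherally. Since length, stiffness, rate and orientation preference all differ together, the result doesn't single out one as the cause.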